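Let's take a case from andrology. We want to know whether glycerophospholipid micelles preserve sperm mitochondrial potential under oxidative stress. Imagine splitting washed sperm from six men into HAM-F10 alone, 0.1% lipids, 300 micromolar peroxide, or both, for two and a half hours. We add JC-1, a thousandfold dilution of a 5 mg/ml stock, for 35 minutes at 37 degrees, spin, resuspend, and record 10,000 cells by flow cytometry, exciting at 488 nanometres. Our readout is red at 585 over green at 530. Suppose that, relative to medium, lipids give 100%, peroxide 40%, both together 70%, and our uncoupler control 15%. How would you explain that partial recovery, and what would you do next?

JC-1 accumulates in polarised mitochondria, where its green monomers form red aggregates, so our ratio tracks membrane potential. Could autofluorescence or instrument background supply much of that signal? At 5 µg/ml, JC-1 should far outshine both, and the uncoupler's drop to 15% shows that our ratio responds strongly to depolarisation. We therefore read the rise from 40% to 70% as partial protection, with lipids preventing half the loss of signal while leaving the baseline unchanged. The micelles may absorb oxidative attack or replace damaged membrane phospholipids. Next, we would compare adding lipids during exposure with adding them after peroxide washout, measuring lipid peroxidation and motility too, to distinguish interception from repair.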